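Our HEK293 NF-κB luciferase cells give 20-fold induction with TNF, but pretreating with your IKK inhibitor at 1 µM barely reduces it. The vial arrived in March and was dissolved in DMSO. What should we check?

My first suspicion is that 1 µM is too low. IKK inhibitors often need much higher concentrations in cells than their enzyme IC50 suggests, and some, such as BMS-345541, typically need 5 to 10 µM. Check the cellular potency for your compound. Saturating TNF can also hide partial inhibition, and your 20-fold induction shows the reporter itself is fine.

Next comes timing. Pretreat for an hour, keep the inhibitor present during stimulation, and read at four to six hours, since washout or overnight incubation can let the signal recover.

The stock is the third candidate. Age alone is unlikely to matter if it was frozen in aliquots, but repeated thawing lets DMSO absorb water and can precipitate the compound. Recheck the dilution arithmetic, warm and vortex the stock, and look for crystals.

One plate should separate these. Run 0.1 to 30 µM against both 1 ng/mL TNF and your usual dose, with matched DMSO at 0.3% or less and a parallel viability check. Include fresh compound or another inhibitor, such as 5 µM TPCA-1. Inhibition only at higher doses points to potency, while activity only with fresh compound implicates the stock.

If nothing inhibits, blot for IκBα after 15 minutes of TNF, where effective inhibition should prevent its loss. Send us that result and the lot number so we can investigate.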